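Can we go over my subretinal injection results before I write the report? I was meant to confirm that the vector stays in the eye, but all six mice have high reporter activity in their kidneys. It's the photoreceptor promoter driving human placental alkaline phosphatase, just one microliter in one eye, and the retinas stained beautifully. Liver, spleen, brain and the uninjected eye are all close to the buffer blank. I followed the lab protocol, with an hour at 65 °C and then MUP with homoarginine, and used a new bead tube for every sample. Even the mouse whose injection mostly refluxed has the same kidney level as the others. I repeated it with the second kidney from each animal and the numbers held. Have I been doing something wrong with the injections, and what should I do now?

Your injections are very unlikely to be the problem. My best bet is the kidney's own alkaline phosphatase activity, which can stay high even after an hour at 65 °C and with homoarginine present. Escaped vector should vary with injection quality, and a photoreceptor promoter should be largely silent in kidney. The second kidneys show that the signal is reproducible, but background would be too.

Here is what I'd do, in order:

1. Assay kidneys from two or three uninjected mice of the same strain, age and sex alongside yours, at equal protein. If you have tissue left, stain sections from both groups, with injected retina as a positive control. If the readings match and the kidneys don't stain, report the signal as background and exclude it from your comparison. The uninjected eye and buffer blank can't tell you this.
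2. In the same run, check the heating. Put a thermometer in a dummy tube, start timing when it reaches 65 °C, and compare 0, 30, 60 and 90 minutes using small, diluted aliquots. Include purified placental enzyme, which should largely survive. If the kidney signal falls away, use the shortest treatment that clears it. It may well persist, and that doesn't make it reporter.
3. If it persists, compare fresh homoarginine at about 10 mM with levamisole at about 1 mM. Both inhibit the main kidney isoenzyme while largely sparing the reporter, although intestinal-type activity can resist both. The enzyme behind this background is uncertain, so it may survive either. Include wells without MUP too, since kidney fluorescence can inflate an endpoint reading.
4. Run vector qPCR on remaining kidney tissue or homogenate, plus liver and spleen, with injected eye as a positive control if available. This is worth doing regardless, because with a photoreceptor promoter, vector could reach an organ without producing any reporter.

Only if your kidneys clearly exceed the uninjected controls in activity or staining would I pursue real expression, using reporter RT-qPCR or an antibody specific for human placental phosphatase.

If the report is due first, you could write: "Reporter expression was detected in injected retinas, with no activity above blank in liver, spleen, brain or contralateral eye. Kidneys showed uniformly high activity, probably endogenous, but renal expression is unresolved pending uninjected controls and staining or reporter mRNA." Save the claim that the vector stays in the eye until you have the qPCR.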